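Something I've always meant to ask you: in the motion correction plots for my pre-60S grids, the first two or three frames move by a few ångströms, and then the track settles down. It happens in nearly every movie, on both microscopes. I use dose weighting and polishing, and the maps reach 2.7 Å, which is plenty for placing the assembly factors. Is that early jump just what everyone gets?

Yes, nearly everyone gets it. That early jump is beam-induced motion, generally attributed to the first few electrons per square ångström releasing stress locked into the ice and support during vitrification. A few ångströms followed by a settled track is typical, and seeing it on both microscopes fits with it coming from the specimen.

Those first frames have the least radiation damage, so blurring them costs some high-resolution signal, but polishing already tracks what it can and downweights the rest. You can see this in the per-frame B factors, which are usually poor at the very start, best shortly afterward, and then steadily worse as damage accumulates. There is no need to discard the early frames by hand.

If a future project needs more resolution, two changes can help:

- All-gold supports such as UltrAuFoil, especially with smaller holes, reduce the movement.
- Finer fractionation, around 0.5 to 1 electron per square ångström per frame, samples the fast phase better.

At 2.7 Å with your assembly factors placed, I'd keep doing what you're doing.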